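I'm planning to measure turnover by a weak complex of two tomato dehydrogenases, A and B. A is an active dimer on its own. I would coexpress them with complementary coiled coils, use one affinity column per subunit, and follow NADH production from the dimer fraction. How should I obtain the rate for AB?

Establish how much AA accompanies AB. Homodimers can survive tethering and double purification in EGFR/HER2 preparations, so they are a risk to check with your enzymes. Remove B with excess specific resin beside a blank, blot the unbound material for both subunits, and size any remaining A. Measure the original pool's A:B molar ratio, R, by quantitative mass spectrometry. With only AA and AB present, the AB fraction is f = 2/(R + 1). Assay AA identically and, for independent contributions, report k_AB = [k_obs − (1 − f) × k_AA]/f, using rates per dimer.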